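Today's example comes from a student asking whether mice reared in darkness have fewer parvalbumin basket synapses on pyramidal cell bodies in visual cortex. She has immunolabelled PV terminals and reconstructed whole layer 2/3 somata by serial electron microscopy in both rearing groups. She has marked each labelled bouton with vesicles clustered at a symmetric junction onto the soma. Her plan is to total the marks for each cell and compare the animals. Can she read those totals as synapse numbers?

She can, and it is worth seeing why. Counts of this kind go wrong when a bouton must face detectable gephyrin to qualify. Something like a quarter of somatic inhibitory synapses may fail that test, particularly the smaller ones, and an experience that alters gephyrin can then appear to alter connectivity. Labs differ on the extent of this, so anyone relying on that marker should check it against receptors or ultrastructure in their own tissue.

Now look at what earns a mark in her dataset. She sees the vesicles and the junction directly. A synapse with little gephyrin qualifies on the same terms as any other, while a bouton that merely brushes the cell has no junction and is left out. Her evidence is already the kind we would use to settle a doubtful fluorescent contact.

So she proceeds as planned. She follows each bouton through the sections to avoid counting it twice, scores blind to rearing, and compares groups with the mouse as the replicate. She needs no extra stain and no correction factor.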